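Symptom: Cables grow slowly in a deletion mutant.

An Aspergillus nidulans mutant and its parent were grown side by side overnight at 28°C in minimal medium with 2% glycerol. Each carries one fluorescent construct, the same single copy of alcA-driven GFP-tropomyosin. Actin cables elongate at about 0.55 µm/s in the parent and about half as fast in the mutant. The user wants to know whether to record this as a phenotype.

Treat the slowing as a phenotype of the mutant. Glycerol gives misleadingly slow cables when alcA drives Lifeact, because even derepressed expression of that peptide stabilizes actin. Such strains need 2% threonine plus 0.01% glucose to bring expression down. These strains carry only GFP-tropomyosin, which reaches roughly native levels on glycerol, and the parent's rate is normal. Keep the medium as it is. Calculate length gained over elapsed time for cables that stay in focus, repeat with independent cultures, and confirm the gene's role by complementation as usual.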